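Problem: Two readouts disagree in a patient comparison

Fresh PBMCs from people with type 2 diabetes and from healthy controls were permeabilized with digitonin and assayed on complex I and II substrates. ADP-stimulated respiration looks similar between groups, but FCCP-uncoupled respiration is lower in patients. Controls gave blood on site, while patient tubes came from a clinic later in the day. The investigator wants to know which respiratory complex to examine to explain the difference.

Data like these often arise when the digitonin dose was set at the peak of a titration with rotenone, succinate and ADP. PBMCs respond biphasically, and that peak lies above the appropriate dose. Excess digitonin reduces uncoupled capacity (E) before it affects ADP-stimulated capacity (P). Because stored cells are more sensitive, the group whose blood waited longer can appear to have an electron transfer defect.

**Diagnosis.** Postpone work on individual complexes. Remove the residual rate after rotenone and antimycin A from both capacities, and flag runs where the smaller is less than 0.8 times the larger. E well below P signals an assay problem, as true electron transfer capacity cannot be less than the respiration it just drove. Check also for excessive FCCP and for oligomycin above 50 nM.

**Remedy.**

1. Fix one collection-to-assay delay for both groups and the pilot, no longer than 24 hours.
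2. Fill 2 mL chambers with healthy control cells at no fewer than 5 million/mL.
3. Give each chamber a single dose below the titration peak, such as 2, 3, 4, 5 or 6 µg/million cells, alongside pyruvate and malate.
4. Let about 15 minutes pass, then obtain P with ADP, glutamate and succinate.
5. Obtain E with small FCCP additions, preferably without oligomycin. Add rotenone and antimycin A for the residual correction.
6. Settle on the dose where E and P are both high and most nearly equal. Below it, poor ADP access makes P too small. Above it, E falls, followed by both rates.
7. Repeat the group comparison on new samples at that dose, reporting flagged and excluded runs.

**Interpretation.** Pursue a mechanism only if the difference survives. Patients whose E remains above P at neighboring doses may have a real phosphorylation limit, which should not be adjusted away. The evidence behind this dosing rule is narrow and the cause of the inhibition is unknown, so confirm the dose response locally and with each digitonin lot.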